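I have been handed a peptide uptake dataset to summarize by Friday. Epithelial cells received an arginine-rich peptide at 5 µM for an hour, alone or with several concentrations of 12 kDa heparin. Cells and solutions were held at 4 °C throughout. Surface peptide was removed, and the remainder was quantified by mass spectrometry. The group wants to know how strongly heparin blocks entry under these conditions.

Most people would divide each reading by the peptide-only value and read the drop as competition. Is there any reason I shouldn't? At 37 °C, long heparin chains with too few sites for the peptide can aggregate it and raise uptake, probably through endocytosis. These cells stayed at 4 °C, however, so that route was shut whatever the ratio. The ordinary reading holds. I will calculate percent inhibition as 100 × (1 − uptake with heparin / uptake without), using the cold control, and plot it against dose.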